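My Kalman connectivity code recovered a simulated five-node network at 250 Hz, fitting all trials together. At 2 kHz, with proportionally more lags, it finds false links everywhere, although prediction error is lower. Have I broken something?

Probably not. The joint fit is most likely overfitting. At 2 kHz, you're fitting eight times as many coefficients to highly collinear predictors, and noise in those estimates looks like links. Fitting trials together makes the filter faster but noisier, and unchanged settings give it an eighth of the memory in seconds. Prediction error falls because the next sample is easier to guess, which says little about whether the network is right.

If you regenerated the simulation, check that the delays in milliseconds and the oscillation frequencies stayed the same. The quickest test is to decimate the 2 kHz data to 250 Hz, with an anti-aliasing filter, and rerun your original settings. If the network doesn't return, inspect the simulation.

If it does, and you want 2 kHz, fit each trial separately and average the connectivity, starting with adaptation constants of 0.02 to 0.05 for the General Linear Kalman Filter. Averaging suppresses false links, though peaks arrive somewhat late. A less certain option is joint fitting with constants near 0.001, which sacrifices its speed. Tune either against your known network.

For real analyses with unknown timescales, I'd use single-trial fits at a high rate. If you know the interactions are slow enough, stay at 250 Hz, or about four to five times your highest frequency of interest, with lags covering the longest expected delay. If you need finer timing, try 500 Hz with a regularised filter such as STOK. Choose settings by true and false link recovery, and threshold against surrogates with trial order shuffled independently for each node.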